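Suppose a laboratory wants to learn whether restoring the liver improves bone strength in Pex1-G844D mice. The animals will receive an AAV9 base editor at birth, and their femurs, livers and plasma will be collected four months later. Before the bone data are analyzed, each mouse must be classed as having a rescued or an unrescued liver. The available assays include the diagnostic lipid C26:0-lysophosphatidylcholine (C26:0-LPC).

The customary choice is to sort animals by the diagnostic marker, but this puts recovered livers in the unrescued group and spoils the bone comparison. Four months after such treatment, C26:0-LPC is essentially undiminished in both plasma and liver, although total liver C26:0 is nearly normal. Lipids that share a fatty acid need not move together.

Sequence each liver for correction, stain it for fat, and measure its total C26:0 and phytanic acid against matched wild types and vehicle-treated mutants. Class an edited liver as rescued when its staining and these two lipids approach wild type, whatever its C26:0-LPC.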